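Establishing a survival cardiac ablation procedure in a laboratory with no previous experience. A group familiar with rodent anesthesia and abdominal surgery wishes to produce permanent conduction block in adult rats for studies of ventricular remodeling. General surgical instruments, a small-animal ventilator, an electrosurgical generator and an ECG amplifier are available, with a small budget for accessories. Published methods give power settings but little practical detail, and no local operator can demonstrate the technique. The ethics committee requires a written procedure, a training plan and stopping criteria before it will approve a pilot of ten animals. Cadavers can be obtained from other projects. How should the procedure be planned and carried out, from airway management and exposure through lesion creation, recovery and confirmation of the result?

The best starting approach is surface coagulation of the atrioventricular junction through a right thoracotomy. Penetration is unnecessary, and energized needles tend to stick and cause fatal bleeding on withdrawal. Results vary between laboratories, so use the pilot to check bleeding and lasting block. Tip size and placement matter more than published wattage, which transfers poorly between generators.

1. Train on six to ten cadavers, using a polished, blunt tip about 0.8 mm across. A 2 mm tip usually touches the aorta, causing fatal hemorrhage. Increase coagulation power from a low setting toward 20 W for 5 seconds, and dissect to check lesion position and depth.
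2. Request two or three nonsurvival procedures under veterinary supervision. Require reliable intubation and 30 minutes of block before progressing.
3. Use 250 to 300 g rats with isoflurane, buprenorphine, meloxicam and local anesthetic. Provide asepsis, warming, ECG, oximetry and a return pad.
4. Intubate under direct vision with a 16G catheter. Ventilate at 6 to 8 mL/kg, 70 to 90 breaths per minute and 2 to 3 cmH2O PEEP. Exclude oxygen leaks before cautery.
5. Enter around the right third intercostal space, avoiding the internal thoracic vessels. Under magnification, retract the atrial appendage with a cotton swab to expose the fat pad beside the aortic root.
6. Rest the tip gently on the myocardium between the pad and aorta, without touching the aorta, and coagulate at the rehearsed setting. Look for independent P waves and a ventricular rate around 100 to 160. Observe for 15 to 20 minutes, allowing two attempts, with temporary pacing available.
7. Reinflate the lungs, close in layers and aspirate residual air. Extubate once breathing is strong, watch closely for two hours, provide 72 hours of analgesia and check twice daily initially.
8. Record ECGs on days 1, 3 and 7, then weekly. Define success as complete block at four weeks, supported by histology. Obtain baseline and final echocardiograms.

Euthanize for uncontrolled bleeding, an inadequate escape rhythm, persistent respiratory distress, repeated collapse, unrelieved pain or 20% weight loss.

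Run the pilot in groups of three, three and four, with necropsy of every failure. Pause after two procedural deaths or three consecutive failed blocks. After any bleeding, check tip size, smoothness and aortic clearance. If targeting remains unreliable, arrange video review or a visit to an experienced laboratory.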